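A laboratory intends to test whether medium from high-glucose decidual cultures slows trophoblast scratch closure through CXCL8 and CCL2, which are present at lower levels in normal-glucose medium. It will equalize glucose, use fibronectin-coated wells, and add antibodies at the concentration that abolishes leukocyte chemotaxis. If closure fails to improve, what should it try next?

The dose was chosen to extinguish a signal, whereas the experiment seeks to normalize one. These aims conflict whenever both scarcity and abundance impair a function. The leukocyte assay establishes blockade, but cannot reveal how much chemokine a trophoblast needs. Continued slow closure might therefore be blamed on another mediator when the antibodies had simply removed too much.

Trophoblast migration is probably supported by baseline CXCL8 and CCL2 and hindered by their excess. The next experiment should be a twofold dilution series in the scratch assay, running downwards from the original dose to about 0.125 µg/mL. Apply the antibodies individually and jointly, since the pair may need less of each. Include both media and matched isotype throughout. Look for the lowest dose that restores closure to the normal-glucose isotype value without slowing the normal-glucose cells, and confirm it on independent batches.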